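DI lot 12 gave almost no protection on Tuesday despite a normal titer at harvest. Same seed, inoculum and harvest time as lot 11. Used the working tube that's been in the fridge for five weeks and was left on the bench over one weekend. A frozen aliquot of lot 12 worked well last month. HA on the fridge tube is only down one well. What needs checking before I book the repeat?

The fridge tube has most likely lost activity after five weeks at 4 °C and a weekend on the bench. The frozen aliquot worked, so production looks fine. HA is little reassurance, because particles can still agglutinate red cells after losing the ability to deliver their RNA, and one well is within assay variation anyway.

Before booking, I need to confirm that there are enough lot 12 aliquots that have stayed at −80 °C, and look at Tuesday's controls. If the challenge-only control was in its usual range and any positive control protected, I can book now with a fresh aliquot. If not, I should check the challenge dose, cell condition and dosing schedule first.

The quickest confirmation is a small cell assay comparing dilutions of the fridge tube, freshly thawed lot 12 and frozen lot 11, with challenge-only and uninfected wells. That is worth doing first if the repeat is expensive or uses animals. If only the fridge tube fails, it was storage. If both lot 12 samples fail, I'll check that lot's freezer history and use lot 11. If everything fails, I'll retiter the challenge stock and use fresh cells. Junction qPCR won't settle it, because inactive particles still contain amplifiable RNA.

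I'll retire the fridge tube and use single-use aliquots from now on, thawed on the day and kept on ice.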